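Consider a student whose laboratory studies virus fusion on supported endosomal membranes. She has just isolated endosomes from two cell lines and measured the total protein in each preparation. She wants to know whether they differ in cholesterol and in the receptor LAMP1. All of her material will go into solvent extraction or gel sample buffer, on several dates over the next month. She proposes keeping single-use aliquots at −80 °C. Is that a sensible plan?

It is, and she should go ahead. Freezing causes trouble when endosomes must later spread into a planar bilayer, which can come out malformed and dock virus without supporting fusion. For that purpose, we keep them at 4 °C and use them within two weeks.

But notice where her samples are going. Every vesicle will be dissolved, so only its molecules need to survive. She should freeze both preparations promptly, thaw each aliquot once, process the two cell lines together, and compare cholesterol and LAMP1 per unit of total protein.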